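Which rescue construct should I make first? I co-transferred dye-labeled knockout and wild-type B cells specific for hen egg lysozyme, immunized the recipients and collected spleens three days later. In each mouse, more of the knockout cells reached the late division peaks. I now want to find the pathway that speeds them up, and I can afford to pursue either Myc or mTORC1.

**Best answer:** B cells sharing a host compete for T cell help, so each population's division depends on its neighbor. Your knockouts may divide almost normally while slowing their partners, leaving little acceleration to explain.

Before cloning, run knockout:reference and wild-type-littermate:reference transfers together, matching reference preparation, ratio, dose and immunization. Using each population's highly divided fraction, estimate knockout minus littermate, then reference beside knockout minus reference beside littermate, with confidence intervals across mice. If the second difference dominates, investigate how your knockouts suppress neighbors. Evidence for such shifts is narrow, so let these controls decide.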